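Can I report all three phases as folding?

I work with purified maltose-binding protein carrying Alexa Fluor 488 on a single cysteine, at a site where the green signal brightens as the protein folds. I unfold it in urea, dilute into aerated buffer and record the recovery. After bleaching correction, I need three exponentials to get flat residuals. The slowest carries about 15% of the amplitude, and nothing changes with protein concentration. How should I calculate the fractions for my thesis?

Best answer: Hastily discarding that small, slow phase would remove real conformational kinetics and inflate your other two fractions. Keep all three.

There is a reason to set aside a similar tail when the sample is a GFP-family protein. Those proteins build their own chromophores, and a purified batch can apparently include immature molecules that refold and only then oxidize and light up. In that setting, you compare the slowest rate with the reoxidation rate of dithionite-reduced protein, and leave the phase out of the folding fractions if they agree.

Your green signal comes from a synthetic dye that was fully formed before you attached it. Maltose-binding protein has no chromophore to mature, so a dithionite experiment would answer nothing.

Use your existing fit and calculate each fraction as Ai/(A1 + A2 + A3), where Ai is that phase's amplitude. Give the three rates with uncertainties from replicate dilutions. As usual, describe the fractions as shares of the fluorescence change, since different conformations can affect the dye's brightness differently.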